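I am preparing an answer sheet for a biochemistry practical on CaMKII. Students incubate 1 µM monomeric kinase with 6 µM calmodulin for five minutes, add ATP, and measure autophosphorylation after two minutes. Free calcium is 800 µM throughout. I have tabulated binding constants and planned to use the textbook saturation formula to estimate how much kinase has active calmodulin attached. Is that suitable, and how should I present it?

Yes, use the equilibrium formula. It can greatly exaggerate activation when calcium is scarce and the reaction lasts only seconds, but your sustained 800 µM calcium fills both calmodulin lobes before ATP is added.

Have students calculate the fully loaded fraction, which will be near one, and multiply it by 6 µM. They can then estimate kinase occupancy as L/(Kd + L), where L is unbound, loaded calmodulin, about 5 µM. With a Kd in the nanomolar range, essentially all the kinase is occupied, so they can interpret phosphorylation as usual.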